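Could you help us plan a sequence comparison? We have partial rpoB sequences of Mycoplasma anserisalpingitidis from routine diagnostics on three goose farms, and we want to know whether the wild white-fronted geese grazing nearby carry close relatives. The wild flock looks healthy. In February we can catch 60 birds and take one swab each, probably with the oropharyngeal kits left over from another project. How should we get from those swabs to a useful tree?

Change to cloacal sampling first, or your tree may have almost no wild sequences. This organism is associated with the cloaca and reproductive tract, and carriage there extends to healthy wild geese. Sixty throats might supply only a couple of positives, whereas sixty cloacas could supply dozens.

1. Gently turn a sterile synthetic swab against the cloacal lining, 1–2 cm in. Transport it cold in PCR-compatible medium and freeze it by evening at −20 °C or lower.
2. Run a genus 16S PCR with an inhibition control, then species assays, beginning with M. anserisalpingitidis. Identify leftover positives by 16S sequencing.
3. From the M. anserisalpingitidis positives, sequence the same rpoB region that you hold for the farms.
4. Align clean reads with farm and reference sequences, and build a maximum-likelihood tree with bootstrap support.

Those yields are uncertain because the evidence is scant and largely post-mortem. Trying both sites on fresh hunted birds before February would test the choice. Finally, wild and farm sequences clustering together would suggest relatedness but would not demonstrate transmission.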